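Anything fastened to a molecule can change what it interacts with. A light-activated probe for finding a compound's RNA targets may catch many unrelated RNAs if it carries its capture tag from the start, probably because the tag or linker binds them weakly.

In yeast, a mutant cell-cycle protein reportedly aggravates division defects when it bears a detection tag, yet eases them without one. The mechanism is unknown, but in both cases the labelled version misrepresents the original.

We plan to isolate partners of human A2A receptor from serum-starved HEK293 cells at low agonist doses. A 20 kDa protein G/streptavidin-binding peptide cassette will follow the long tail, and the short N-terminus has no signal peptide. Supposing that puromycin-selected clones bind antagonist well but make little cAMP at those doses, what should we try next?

Our labelled stand-in is the receptor fusion, with its bulk on the side that Gs must reach. Blaming the clones would waste another round of selection. We cannot postpone tagging, as the RNA chemist can, but we can relocate it.

The tail's length does not protect A2A. This C-terminal cassette lowers agonist potency about 20-fold, probably by obstructing coupling, and spares antagonist affinity. At the N-terminus it permits normal signalling.

1. Rebuild with the cassette in front, restoring the native stop codon. No signal peptide is needed.
2. Pick about three clones with expression similar to untagged controls.
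3. Run complete CGS21680 curves, and require matching EC50 values and maxima before purifying.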